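Driving a process harder lowers its output once the damage outgrows the gain. When donor bacteria pass an editing plasmid to recipients, for example, surplus donors can mean fewer edited cells. Ordinary vectors have no brake on repeated mating, which can kill recipients, so answering a poor yield with more donors can make it poorer.

**Exercise**

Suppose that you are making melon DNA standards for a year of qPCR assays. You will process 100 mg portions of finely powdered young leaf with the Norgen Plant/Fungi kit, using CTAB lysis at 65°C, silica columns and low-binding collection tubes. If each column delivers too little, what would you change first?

**Solution**

A step that is already being forced may disappoint through excess. Heat, like the donors, is supplied to increase delivery, here of DNA into solution. The column, like the recipients, may suffer for it, possibly because heat also frees polysaccharides that obstruct binding. Pushing further could waste both leaves and columns.

Remove the heat first. In young melon leaves, this kit's standard 65°C incubation reduces recovery, and room temperature gives roughly 70% more. Vortex the powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A, then hold it near 25°C for ten minutes, inverting twice. Complete the remaining steps unchanged, and quantify each eluate by fluorometry before diluting.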